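Why would a degradation tag kill yeast before anyone switches it on? In budding yeast relying on one weakened kinase, the tag probably drags activity below what survival requires.

I also read about bacterial proteins injected into host cells. Some travel well with a reporter enzyme on one end but poorly with it on the other, possibly because it hides a delivery signal. In both cases, a protein that is present behaves differently because of its attachment.

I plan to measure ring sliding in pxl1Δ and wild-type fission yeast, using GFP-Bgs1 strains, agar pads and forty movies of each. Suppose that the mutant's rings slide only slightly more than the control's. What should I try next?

My only view of the mutation would be through a modified protein, and modifications can change how much another defect matters. Bgs1 is my reporter-bearing protein, and the deletion is my pre-existing weakness. Both readings describe harm, but this fusion happens to help. GFP-Bgs1 partly suppresses sliding and septation defects in pxl1Δ, so a small difference would probably undersell Pxl1, however many movies I added.

Moving the tag would give me another unvalidated fusion, so I'll remove it. I'll stain wild type and mutant, each with and without the tag, with Calcofluor, and count septa more than 10% of cell length off center. The untagged pair will supply the effect size. Then I'll film every three minutes with Bgs1 untagged, using a ring marker checked against the unmarked mutant.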